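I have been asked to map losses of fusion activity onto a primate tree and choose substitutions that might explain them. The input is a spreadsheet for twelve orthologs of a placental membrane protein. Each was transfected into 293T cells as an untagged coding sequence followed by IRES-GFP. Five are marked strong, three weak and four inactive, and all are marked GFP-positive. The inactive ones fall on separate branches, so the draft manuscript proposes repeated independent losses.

I should have the four inactive orthologs retested untagged and expressed alone before I map any losses. A downstream IRES-GFP can turn weak fusion into an apparent zero. Each false zero could put a fictitious loss on my tree and send me after substitutions that never abolished function. The GFP column cannot settle this, because the reporter is translated separately. Reduced upstream expression is only a possible explanation, and I do not know whether this family is susceptible. Running the formats side by side will tell me.

First, and most importantly, I will move all twelve into one backbone with nothing else encoded on the transcript, starting with the negatives. The eight positives are already known to fuse, but I need them in this format to compare strengths.

Second, I will track transfection with a GFP plasmid in sister wells. Should we co-transfect it, I must verify that the weak orthologs still fuse.

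Third, every cell line gets empty vector and an established fusogen. I will keep 293T because it transfects well, and I will not assume that primate placental cells are more permissive. If the positive control fails, I cannot use that line's negatives.

Fourth, I will stain nuclei and F-actin and grade syncytia by frequency and size. For each fusing construct, I will measure at least 30 across four wells, calculate diameter as (first measurement + second measurement) / 2, and run Kruskal-Wallis and Dunn's tests.

Fifth, the IRES plasmids can indicate transcript presence, and tagged copies can later show protein level and location. Each needs comparing with its own unmodified version at 18 and 48 hours, because a strong ortholog may tolerate changes that a weak one cannot.

Finally, any ortholog that reproducibly fuses only in the plain format goes on the tree as fusogenic, annotated as having construct-dependent detection. Any that fails throughout gets "no detectable fusion under these conditions," and I will examine its expression and surface delivery before proposing an evolutionary loss.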